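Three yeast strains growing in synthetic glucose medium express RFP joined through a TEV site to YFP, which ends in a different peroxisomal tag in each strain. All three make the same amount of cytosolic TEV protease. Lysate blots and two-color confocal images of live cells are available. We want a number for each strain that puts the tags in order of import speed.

Each new reporter has one of two fates. If it is cut first, its RFP loses the tag and remains cytosolic. If it is imported first, its RFP is peroxisomal. At a fixed cutting rate, faster import raises the fraction f that meets the second fate.

Equating f with the intact fraction on a blot requires that cutting end at import. However, peroxisomes import folded complexes, and the protease probably accompanies its substrate, although this is inferred. Later cuts shrink the intact band without moving any RFP, so we must count RFP by location.

Let P and C be the mean background-subtracted RFP brightness in YFP-marked peroxisomes and in cytosol, and let v be the peroxisomal share of cell volume. Brightness approximates concentration, so the amounts are proportional to Pv and C(1 − v). Setting B = P/C gives

f = Bv/(Bv + 1 − v).

With v ≈ 0.0085, peroxisomes ten times brighter than cytosol hold only about 8% of the RFP. Blur makes f approximate, but the order holds if the strains share v. Without protease, RFP should be fully punctate.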